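What do your replicates never change? For a chemist comparing simulation models, it may be the protein. Many runs on one molecule yield tight error bars and an apparent winner, but the next molecule can favour the rival model.

For a psychologist, it may be the afternoon. People directed to attend to outlines or details show a consistent bias within one visit, but much less consistency between visits, probably because temporary states affect performance. Each error estimate omits the thing held still.

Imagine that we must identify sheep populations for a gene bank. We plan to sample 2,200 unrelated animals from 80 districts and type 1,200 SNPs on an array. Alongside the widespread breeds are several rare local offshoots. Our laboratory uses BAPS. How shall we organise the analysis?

We must pick a maximum K, and if we pick only one, it becomes our protein or our afternoon, an influence that replication cannot see. It happens that BAPS also uses this number to bound its initial subdivision of the animals. In big microsatellite datasets, small, weakly distinct clusters can stay lost until the maximum reaches the hundreds. Array data may behave similarly, leaving rare sheep out of the bank.

So test it. Cluster entire districts, and treat their best log marginal likelihood as a floor, since a grouping of districts is one possible grouping of sheep. Cluster individuals at 100, 300, 500 and 800, going higher if needed. Even unanimous runs below the floor have missed the optimum. Stop when the score has reached it and no longer rises.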